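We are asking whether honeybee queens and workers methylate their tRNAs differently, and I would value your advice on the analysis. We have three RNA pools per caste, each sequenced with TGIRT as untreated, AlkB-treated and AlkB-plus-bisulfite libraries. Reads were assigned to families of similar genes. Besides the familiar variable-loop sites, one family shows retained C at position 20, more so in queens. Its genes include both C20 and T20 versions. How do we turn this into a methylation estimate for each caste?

A C in these reads can arise from a cytosine that resisted bisulfite or from a uridine that was miscopied. Position 20 often carries acp3U, which AlkB does not remove. TGIRT frequently inserts G opposite it, producing a C in the read. Your T20 genes could therefore generate the entire signal, and queens might simply express more of them.

1. Establish which family members each caste expresses and what each encodes at 20.

2. Separate the members by differences outside that position. Sorting on position 20 would put miscopied uridines among the cytosines. For bisulfite reads, use differences that survive conversion.

3. In every AlkB-only library, measure f, the proportion of transcripts from C20 genes, and e, the C/(C+T) ratio at 20 in reads from T20 genes. If the members cannot be distinguished, examine families with only T20 for the same signature, treating it as a rough guide.

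4. Compare untreated and AlkB-only reads. Persistent mismatches in T20 members suggest acp3U. Mismatches in C20 members that vanish with AlkB suggest m3C, and one family can contain both.

5. For each pool, compare bisulfite retention R with (1−f)·e, the amount expected from uridine alone. Accept m5C only if R is clearly higher or independently assigned C20 reads keep their C. Then estimate the resistant fraction from those reads, or as [R − (1−f)·e]/f, and compare castes. Using R/f would inflate the uridine error.

6. Weigh plausibility. Established sites include 34, 38, 48–50 and 72, so 20 needs strong support. Nearby runs of retained C would suggest poor conversion.

7. If the site fails, drop it from the caste comparison. State that the retention most likely reflects misincorporation at a modified uridine in U20 members, and avoid calling it a cytosine modification. The acp3U identity is only inferred until checked independently, for example by mass spectrometry.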